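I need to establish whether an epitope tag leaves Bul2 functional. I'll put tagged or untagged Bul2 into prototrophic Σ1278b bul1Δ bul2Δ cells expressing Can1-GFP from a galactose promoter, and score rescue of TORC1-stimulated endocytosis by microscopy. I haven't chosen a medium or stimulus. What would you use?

Rescue means something only if the outcome has no other source, because otherwise a broken component passes too. Think of the plant immune receptor that still pulls down its old target after its recognition domain is replaced, thanks to the rest of the protein. Internalised Can1 could reassure you just as falsely about a dead Bul2 fusion.

The particular combination to avoid is proline with cycloheximide, which internalises Can1 without Bul1/2 or Art1 through an unknown mechanism. Proline-grown cells need ammonium as their stimulus, and a ypt6Δ background.

With your strains, grow on 10 mM ammonium sulfate without arginine, lysine or histidine, so that the response depends on Bul1/2. Add 3% glucose, wait an hour, and treat with 50 µg/mL cycloheximide for three hours. Accept the tag if it matches untagged Bul2 while empty-vector cells retain surface Can1.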